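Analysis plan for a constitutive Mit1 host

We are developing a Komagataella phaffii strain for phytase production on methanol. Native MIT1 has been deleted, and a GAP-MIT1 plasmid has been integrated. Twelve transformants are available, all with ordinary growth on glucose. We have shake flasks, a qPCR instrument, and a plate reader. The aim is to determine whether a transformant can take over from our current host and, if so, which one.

The main comparison will be among MIT1 copy numbers. Although GAP is a strong promoter, its output can fall on methanol while native MIT1 expression surges. We therefore expect single-copy transformants to show reduced target expression, slow growth, and delayed formaldehyde removal. Growth on glucose will not count as evidence of complementation.

1. We will verify copy number and select or construct strains carrying one, two, and three cassettes. The reference will be the deletion complemented with native-promoter MIT1.
2. We will measure MIT1, AOX1, DAS, and FLD1 transcripts immediately before the methanol shift and hourly for four hours. Each value will be normalized to ACT1, with the glucose-grown reference as the common calibrator. Strains will be judged against the induced reference over the whole course, since an advantage at one hour may reverse.
3. Separate cultures will receive 0, 0.01, 0.1, or 1% methanol for two to three hours before RNA extraction. Reference AOX1 and DAS expression should be highest near 0.1%. We will score this separately from growth, because two copies can restore growth while leaving the response abnormal.
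4. Growth curves will run for several days, with later sampling times set by a pilot for each strain.
5. At each time, supernatant will be mixed 1:1 with Nash reagent, incubated for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM formaldehyde standards, with dilution as necessary. A short peak will be considered normal, and persistence will suggest imbalance.
6. We will advance the lowest dosage that matches reference growth and clearance, also checking higher dosages for adverse effects. If the process requires normal concentration responsiveness, we will retain the native promoter.

These expectations rest on limited batch-culture evidence, so our own measurements will determine the dosage. We will not conclude that formaldehyde causes any slow growth, or extend the findings to methanol-free production or hosts with intact MIT1.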